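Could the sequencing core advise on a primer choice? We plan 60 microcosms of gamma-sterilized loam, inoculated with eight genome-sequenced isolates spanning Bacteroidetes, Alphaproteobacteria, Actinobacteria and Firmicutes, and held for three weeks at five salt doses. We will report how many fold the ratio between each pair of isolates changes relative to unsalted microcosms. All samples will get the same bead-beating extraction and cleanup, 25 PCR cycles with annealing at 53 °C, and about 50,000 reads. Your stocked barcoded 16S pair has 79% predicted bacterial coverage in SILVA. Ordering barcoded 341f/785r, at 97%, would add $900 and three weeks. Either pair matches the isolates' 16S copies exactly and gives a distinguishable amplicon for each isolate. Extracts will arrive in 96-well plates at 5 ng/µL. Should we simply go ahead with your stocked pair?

The coverage figures describe how much of a database each pair should amplify, but this community has eight known members, and both pairs match and distinguish all of them. The extra coverage only helps if something else in the experiment makes it relevant.

Exact matches don't guarantee equal amplification. GC content, amplicon length, 16S copy number and ease of lysis can all skew read proportions. However, the reported quantity is a ratio between two isolates divided by the same ratio without salt, so any consistent bias cancels. With equal DNA input and 25 cycles throughout, approximate consistency is reasonable.

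Could salt make the bias vary with treatment? Carried into PCR it could inhibit amplification, and it can change how soil binds DNA and releases humic material. Cleanup and dilution should remove most of the inhibition, while general DNA loss affects both members of a ratio. Salt might also change sporulation in the Firmicutes or Actinobacteria, and hence their extraction. Bead beating limits that risk, and different primers would do nothing about it.

The loam is a source of DNA as well as a habitat. Irradiation kills its residents without destroying all their amplifiable 16S fragments. Three weeks of growth by the inoculum should reduce their share, and unrelated sequences can be discarded without changing any pairwise ratio. A relic sequence identical to an isolate's amplicon could put a floor under that isolate's apparent decline, which is worth a cheap check. Broader primers would, if anything, recover more of this background. Similarly, off-target products from annealing at 53 °C would mostly cost reads, since I can assign sequences against the known genomes.

At 50,000 reads, even an isolate at 1% yields about 500. One driven nearly to extinction would be poorly measured, but equally so with either pair.

I am confident that the $900 and three weeks would buy nothing useful for these comparisons. Go ahead with the stocked pair, and include an extract of uninoculated sterilized loam on the plate.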